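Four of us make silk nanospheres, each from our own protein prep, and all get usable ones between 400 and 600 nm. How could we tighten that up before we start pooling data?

I'd first find out whether the spread follows the protein or the person. Have everyone make spheres from one shared stock, while one person makes them from all four preps. Do each in triplicate with shared buffers, and measure everything in one session.

Then write a common protocol around these points:

- Match protein concentration, since it strongly affects size. Spin the stock, measure A280, and dilute to one value, such as 1 mg/ml.
- Fix the mixing, including order, speed, volumes and tube type. If size follows the person, a syringe pump and T-mixer is the best upgrade.
- Share one phosphate batch, typically 2 M at pH 8, and agree on the ratio, temperature, standing time and washes.
- Match purification route, stock age and freeze-thaw history. Acid-extracted recombinant silk that skips guanidine can fold differently and give larger, more negative spheres despite identical gels. If size follows the prep, precipitate each with 20% ammonium sulfate, resolubilize in 6 M guanidine thiocyanate and dialyse identically, or pool the protein and aliquot it.
- Measure at the same dilution in the same medium, recording PDI as well as diameter. Check a few by SEM, since clumps inflate DLS sizes.

Agree on acceptance limits beforehand, perhaps within 10% of target with PDI below 0.2. Your current range isn't alarming for hand mixing, so existing data can reasonably be pooled if the readout isn't sensitive to size. If your purification routes differ, first check that sphere zeta potential and any drug loading agree. Keep the maker, prep and diameter with each result, and treat batches as the replicates.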